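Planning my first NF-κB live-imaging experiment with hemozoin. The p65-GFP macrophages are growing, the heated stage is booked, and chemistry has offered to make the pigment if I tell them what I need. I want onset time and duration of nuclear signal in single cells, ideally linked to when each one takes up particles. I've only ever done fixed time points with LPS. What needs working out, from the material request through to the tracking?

Get the imaging working with LPS first, then pilot the pigment, because clean hemozoin may give weak or no p65 translocation.

1. Ask chemistry for about 10 mg of β-hematin, with parasite-sized crystals around 0.5 to 1 µm, washed free of soluble heme and prepared with endotoxin-free reagents. Rapid, unstirred precipitation favors clumped nanocrystals, which may give stronger, earlier, briefer NF-κB activation. Have them add propionic acid dropwise to alkaline hemin over 20 minutes, stirring, to about pH 4, then hold unstirred at 70°C for 18 hours. Request infrared or powder diffraction confirmation, plus scanning electron microscopy because infrared won't show size. Test endotoxin and use one batch throughout.
2. Seed on glass at 30 to 40% confluence the day before. Use phenol red-free medium, 37°C, humidity, CO2 and autofocus.
3. Add a nuclear marker, ideally H2B-mCherry or otherwise a low-dose far-red dye.
4. Try 5, 15 and 50 µg/ml, freshly sonicated, aiming for distinguishable uptake events. Include vehicle and 10 to 100 ng/ml LPS.
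5. Record a 20 minute baseline, then GFP, nuclei and brightfield every 2 to 3 minutes for 6 to 8 hours at 40×. Keep illumination low, checking vehicle cells for phototoxicity.
6. Confirm internalization with a short z-stack or a pHrodo-labeled pilot, since contact can resemble uptake.
7. Track with Cellpose and TrackMate, measuring nuclear to cytoplasmic GFP and masking crystals, which absorb light. Define onset as two consecutive frames over three standard deviations above baseline, and duration as time above that threshold.

Align traces to first uptake, retain nonresponders and particle-free neighbors, and aim for 50 to 100 cells per condition on each of three days.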